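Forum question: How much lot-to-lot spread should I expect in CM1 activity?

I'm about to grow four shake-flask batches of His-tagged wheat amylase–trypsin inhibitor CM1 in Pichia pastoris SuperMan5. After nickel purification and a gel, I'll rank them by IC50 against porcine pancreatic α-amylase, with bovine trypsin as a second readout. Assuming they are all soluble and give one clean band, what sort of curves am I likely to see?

Best answer: Expect flat lines and no IC50. CM1 made in SuperMan5 shows no inhibition of commercial α-amylase or trypsin, and the same goes for 0.19 and CM3 from that strain. They are probably misfolded, as they show very little helix where the native proteins should have four α-helices. A clean band won't reveal that, and your best and worst batches would tie.

Make one batch first. Titrate it fresh beside a native wheat inhibitor preparation, with matched buffer and a mock purification as controls.

If yours inhibits dose-dependently and the controls don't, keep the assay. If neither preparation inhibits, troubleshoot the assay, enzyme source and native material. If only the native one works, run circular dichroism at 190–260 nm in a 1 mm cell, using 10 mM sodium phosphate without NaCl. Little helix points to misfolding, while a helical spectrum makes another target worth trying. CM3 from 293T cells inhibits α-glucosidase, but don't assume your CM1 will.

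Grow the other three batches once fresh protein inhibits and a deliberately damaged aliquot inhibits less.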